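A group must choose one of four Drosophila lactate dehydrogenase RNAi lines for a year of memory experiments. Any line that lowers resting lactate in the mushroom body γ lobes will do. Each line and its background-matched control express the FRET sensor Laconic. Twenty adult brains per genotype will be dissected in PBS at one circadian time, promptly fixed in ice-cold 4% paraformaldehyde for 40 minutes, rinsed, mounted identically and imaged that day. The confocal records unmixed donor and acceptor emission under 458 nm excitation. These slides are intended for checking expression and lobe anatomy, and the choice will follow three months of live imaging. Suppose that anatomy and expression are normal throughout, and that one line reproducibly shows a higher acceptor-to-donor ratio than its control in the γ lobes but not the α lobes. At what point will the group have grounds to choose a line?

Laconic loses FRET when it binds lactate, so a higher acceptor-to-donor ratio points towards less lactate, which is the change the group wants. But can a ratio in a fixed brain say anything about the living one? Free lactate will have washed out by the time the slides are imaged. Formaldehyde, however, crosslinks proteins where they stand, including the sensor, and can hold it near the conformation it had when the fixative arrived. I would expect the signal to be compressed and its calibration lost, but a difference between genotypes could survive. The group only needs its direction.

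What else could produce that difference? Fixation and mounting alter the two fluorophores unequally, but both genotypes receive the same treatment. Normal expression and anatomy make background fluorescence and optical depth poor explanations, while matched backgrounds and a single circadian time remove two sources of metabolic variation. The α lobes help too, because a bad batch of fixative or a drifting detector should shift them along with the γ lobes. A reproducible change confined to one region of one line most plausibly began in the tissue.

The doubt I cannot remove concerns the minutes before crosslinking. Dissected brains in PBS are short of fuel and possibly oxygen, and a knockdown of lactate dehydrogenase could change how lactate responds to that stress without changing its resting level. Prompt, cold fixation limits this, but the slides could still exaggerate the resting difference. Nor would I take the other three lines to be failures, since fixation might hide a modest effect. That matters little when any one working line will do.

I think the group has grounds to choose as soon as the fixed-brain difference has reproduced. I am fairly confident of its direction and know little about its size. I would take that line forward, confirm it against its control in one short live experiment while stocks are expanded for the memory work, and drop the three-month comparison of all four.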